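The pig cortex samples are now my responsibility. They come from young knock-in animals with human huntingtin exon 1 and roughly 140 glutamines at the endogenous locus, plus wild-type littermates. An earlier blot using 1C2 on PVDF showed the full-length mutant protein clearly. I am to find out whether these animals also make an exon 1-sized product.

A quick repeat could wrongly declare the fragment absent, since PVDF can lose it and 1C2 can miss it while full-length protein stays visible. I will use nitrocellulose and mEM48, starting at 1:50, to detect soluble fragment and aggregates in the stacking region. I expect roughly 50 kDa on a Tris-glycine gradient, or nearer 100 kDa on Tris-acetate, so a repeat-matched exon 1 control will mark the position. The mouse evidence is mixed across labs and may not carry over to pigs. I must check that control against wild-type tissue first.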